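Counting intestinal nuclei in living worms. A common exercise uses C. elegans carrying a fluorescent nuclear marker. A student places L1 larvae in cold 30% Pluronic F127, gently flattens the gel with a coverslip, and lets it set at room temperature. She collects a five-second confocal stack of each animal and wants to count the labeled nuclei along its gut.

Stacks are built plane by plane, so counts require a still animal. Adults in this gel crawl about 120 µm in five seconds, or about 24 µm with 40 µm spacers. They reach 1–2 µm only when 30 µm spacers flatten them to roughly half their diameter, which they tolerate briefly.

These animals are larvae, however, and gel alone holds them. The student should keep her mount and count each nucleus once through the planes. Since experience varies among labs, she should confirm stillness with a short time-lapse.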